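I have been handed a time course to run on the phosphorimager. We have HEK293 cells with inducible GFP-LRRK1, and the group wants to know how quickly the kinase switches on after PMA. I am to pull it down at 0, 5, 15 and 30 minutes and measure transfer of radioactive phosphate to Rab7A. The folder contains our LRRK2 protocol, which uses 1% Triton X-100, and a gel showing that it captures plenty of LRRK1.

That gel only tells me about recovery. LRRK1 comes out of Triton in normal amounts but with low activity, and a different detector cannot restore what was lost at lysis. Either 0.3% CHAPS or 1% digitonin leaves it nearer recombinant activity. I will take CHAPS, which is cheaper.

1. I will make 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. At the last moment, I will add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. I will serum-starve the induced cells overnight, then give 160 nM PMA for each interval.
3. Each 10 cm dish gets 0.5 mL of buffer for 15 minutes on ice, followed by a spin at 17,000 × g for 10 minutes at 4 °C.
4. I will mix 1 mg of lysate with 10 µL of GFP nanobody beads for two hours in the cold.
5. The beads get two washes in HEPES buffer with 500 mM NaCl, one with 150 mM NaCl and one in kinase buffer, all without Triton.
6. Reactions will run for 30 minutes at 30 °C with 1 µM Rab7A, 10 mM magnesium acetate and 1 mM ATP containing tracer.
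7. After electrophoresis and imaging, I will calculate (radioactive Rab7A / total Rab7A) / LRRK1 signal, taking kinase-inactive LRRK1 as background.

The evidence behind this choice is thin and the mechanism is unknown, so I should first try matched dishes in CHAPS and Triton against recombinant enzyme. I expect roughly sevenfold stimulation by 30 minutes.

If anyone also wants cellular phospho-Rab7A blots, I can lyse a separate series in Triton. The milder detergents release only about half the Rab7A, so raw bands from the two series would not be comparable.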